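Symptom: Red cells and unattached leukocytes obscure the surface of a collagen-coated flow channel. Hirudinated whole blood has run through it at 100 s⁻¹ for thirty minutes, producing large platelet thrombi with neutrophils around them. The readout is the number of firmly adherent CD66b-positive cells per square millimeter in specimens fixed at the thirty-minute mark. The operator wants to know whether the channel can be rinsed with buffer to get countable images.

Directed neutrophil crawling around thrombi depends on whole blood continuing to flow and feed their growth. A rinse causes trouble when live cells are tracked afterward, because healthy cells slow down and lose their upstream preference. Here the specimen is fixed at thirty minutes and only attached cells are counted. Their recruitment has already taken place under flowing blood, and no later movement enters the result. Rinse and stain as usual.

1. Have buffer containing calcium and magnesium ready, along with fixative, before perfusion ends.
2. At thirty minutes, switch the inlet to buffer without admitting air, since bubbles can strip cells from the surface.
3. Keep the wall shear rate γ at 100 s⁻¹. The flow rate is Q = γwh²/6 for width w and height h, so the existing pump setting will do. Rinse just long enough to clear the red cells, and use that duration for every channel.
4. Fix promptly, for example with 4% paraformaldehyde for fifteen minutes, then wash out the fixative.
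5. Block, and stain with a CD66b antibody suitable for fixed cells, a platelet marker such as CD41, and Hoechst. Wash away unbound reagents, and include a staining control to set the background.
6. Image fields at predetermined positions, away from the inlet and side walls, with identical acquisition settings.
7. Count nucleated CD66b-positive cells and divide by the imaged area. Average the fields within each channel, then summarize by donor.

If red cells remain, lengthen the rinse modestly for all specimens. If there are bare streaks or torn thrombi, look for bubbles or a pressure surge at the changeover. Report the result as adherent cell density at thirty minutes, together with the rinse conditions.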